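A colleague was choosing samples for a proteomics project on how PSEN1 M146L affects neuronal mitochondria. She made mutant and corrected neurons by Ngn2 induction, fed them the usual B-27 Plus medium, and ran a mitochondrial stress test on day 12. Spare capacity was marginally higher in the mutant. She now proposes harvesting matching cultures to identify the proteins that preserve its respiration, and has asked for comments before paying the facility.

Spare capacity in young presenilin-mutant neurons can look normal, or slightly high, when they are grown with plentiful antioxidants. Her traces therefore do not establish that the cells protect themselves, and the proteomics could end up chasing protection supplied by the medium.

Before harvesting, she should repeat the respiration assay with both lines switched to B-27 minus antioxidants on day 5, treating that as the primary arm. Otherwise identical wells should receive complete B-27. This check matters because experience elsewhere is mixed, and antioxidants remain the likely explanation rather than a proven one.

Her harvest date is also premature. Neurons made with Ngn2 alone may take until day 20 to show the loss, whereas those also given miR-9/9* and miR-124 can show it by day 12. She should test both ages, dividing maximal by basal respiration after removing non-mitochondrial oxygen consumption, and confirm comparable survival and maturation.

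If the genotypes separate, she should collect protein at that age from both media, and reframe the project around vulnerability to reduced antioxidant support.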